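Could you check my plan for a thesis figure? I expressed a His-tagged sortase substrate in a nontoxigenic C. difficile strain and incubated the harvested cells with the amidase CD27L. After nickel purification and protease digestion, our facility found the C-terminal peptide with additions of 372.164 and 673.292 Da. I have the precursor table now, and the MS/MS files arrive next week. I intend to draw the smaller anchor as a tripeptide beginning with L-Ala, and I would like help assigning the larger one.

Draw the smaller stem with D-Glu first, meso-diaminopimelate (mDAP) second and D-Ala last, and label the order provisional. CD27L digests of intact cells can yield anchors lacking L-Ala, and a tetrapeptide trimmed this way has exactly your tripeptide's formula.

When the spectra arrive, look for loss of Glu (129.043 Da) with Ala retained, leaving y ions shifted by 243.122 Da. Loss of 89.048 Da marks a C-terminal alanine. Your original drawing predicts losses of 71.037 and 200.080 Da instead. Accept either order only on several concordant ions that the protein itself cannot supply. Threonine-containing y ions at +172.085 Da identify mDAP as the attachment residue.

Also search for the alanine-free stem at +301.127 Da and its Gly-extended form at +358.149 Da, which may coelute. Your larger addition fits the 301.127 and 372.164 Da stems joined together. Losing its only alanine from a C terminus would support a 3→3 cross-link.

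State that stereochemistry is inferred. Evidence for trimming is narrow, and either CD27L or cellular enzymes could be responsible. Digesting purified, enzyme-free walls would test which.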